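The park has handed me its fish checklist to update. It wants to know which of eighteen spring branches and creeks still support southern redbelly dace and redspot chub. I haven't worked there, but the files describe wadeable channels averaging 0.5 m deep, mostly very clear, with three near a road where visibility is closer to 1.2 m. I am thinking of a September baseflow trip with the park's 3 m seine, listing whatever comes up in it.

If I list only what I net, I may report losses that never happened. For open-water minnows in clear spring-fed streams, a snorkeler typically makes a detection two to three times as often as a small seine does. Chub can come out about even in some regions, but I still have good reason to get in the water.

At each creek I'll measure Secchi distance horizontally. Above 1 m, I'll snorkel 100–200 m upstream at about 2 m per minute, between 0800 and 1800, covering all wadeable habitat and slowly walking the bits too shallow for my mask.

What about the roadside three? I'll see less there, but the seine will find less too. Snorkeling may still be better at 1.2 m, though the evidence is slim, so those creeks get both methods.

Since “no longer present” is a claim about absence in water I don't know, I'll use both methods twice at ten likely sites, including those three, swapping the order and confirming some identifications in hand. I'll lead with snorkeling and keep the seine if it finds fish I overlook.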